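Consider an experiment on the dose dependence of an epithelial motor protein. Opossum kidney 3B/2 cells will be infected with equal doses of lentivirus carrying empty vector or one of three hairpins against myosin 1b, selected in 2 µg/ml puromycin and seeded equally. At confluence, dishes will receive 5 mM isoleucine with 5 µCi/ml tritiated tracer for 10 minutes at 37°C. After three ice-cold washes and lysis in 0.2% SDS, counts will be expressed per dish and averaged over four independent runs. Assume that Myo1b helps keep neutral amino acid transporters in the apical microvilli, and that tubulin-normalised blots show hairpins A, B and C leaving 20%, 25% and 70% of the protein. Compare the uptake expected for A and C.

Hairpin A removes 80% of Myo1b, whereas C removes 30%. On the stated assumption, A should leave fewer transporters in the apical membrane, which is the surface mainly exposed in a confluent dish.

One concern is that counts per dish also reflect cell number. To reverse the comparison, A dishes would need enough extra cells to outweigh their transport defect. Equal seeding, common selection and assay at confluence make that unlikely, although modest differences could alter the size of the gap.

Another is that 5 mM isoleucine for 10 minutes might hide the difference. However, near-saturating substrate makes influx depend chiefly on transporter number, which is the quantity of interest. Some departure from initial rate, along with uptake through Myo1b-independent routes, would compress the difference. Erasing it would require near-complete equilibration or dominance of those routes, and nothing given suggests either.

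Uptake per dish should therefore be lower with A than with C. Hairpin C should lie near or modestly below empty vector, and B should resemble A, which would also argue against an off-target effect. Uptake need not follow the 20:70 protein ratio, and the gap will probably be smaller than that.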